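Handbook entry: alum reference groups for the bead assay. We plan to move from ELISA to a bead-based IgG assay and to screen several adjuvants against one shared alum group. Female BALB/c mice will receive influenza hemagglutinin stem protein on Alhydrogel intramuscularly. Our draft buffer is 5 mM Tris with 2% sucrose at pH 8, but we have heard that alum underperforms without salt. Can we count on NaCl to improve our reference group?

Yes. With this protein, gel, route and mouse, 140 mM NaCl gives higher titers and better protection than NaCl-free Tris–sucrose. The difference arises in the animal, so changing the antibody assay does not remove it.

1. Formulate the reference in 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8. A weak shared control would flatter every candidate at once.
2. Count the gel stock in the final volume, because the stated concentrations apply to what is injected.
3. Spin down an aliquot and measure unbound protein. Expect over 90% adsorption, but treat that only as a description of the mixture, since the weaker, salt-free version also passes that mark.
4. Confirm potency from serum IgG. One workable schedule is 0.1, 1 or 10 µg of antigen with 50 µg of adjuvant in 100 µl, given twice, three weeks apart. Using several doses helps reveal gaps that a plateau could hide.
5. Replace the draft buffer before the screen begins, and score all candidates against the salt-containing reference.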